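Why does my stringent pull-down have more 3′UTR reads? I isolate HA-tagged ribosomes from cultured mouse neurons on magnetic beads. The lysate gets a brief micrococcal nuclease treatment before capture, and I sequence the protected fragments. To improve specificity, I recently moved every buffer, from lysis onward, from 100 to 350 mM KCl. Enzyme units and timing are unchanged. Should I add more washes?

Adjust the digest first, because your new buffer changed its conditions. Footprints from 3′UTRs resist salt and can accompany tagged ribosomes, but they are unusually easy to digest. High salt tends to preserve them, perhaps by slowing the nuclease. To reduce them, digest at 100 mM or cut harder. Not every lab sees this, so check by titrating enzyme on split lysate at both concentrations. Compare 3′UTR reads over total mRNA reads at matched digestion, judged by gradients, fragment lengths and 18S rRNA share. A vanishing difference points to enzyme activity.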